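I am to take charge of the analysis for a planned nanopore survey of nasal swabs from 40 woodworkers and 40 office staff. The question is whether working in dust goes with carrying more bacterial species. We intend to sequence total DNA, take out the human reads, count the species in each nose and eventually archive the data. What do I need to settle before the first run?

My instinct is to treat host removal as housekeeping, but it could help determine the very number I am comparing. With nasal short reads, following default Bowtie2 against GRCh38 with an unpaired `--very-sensitive-local` pass leaves Sylph reporting roughly a third as many species. That isn't established for long reads, so I can borrow the precaution but not the figure.

I'll need a long-read aligner. My starting point will be ten swabs, five per occupation, cleaned routinely and then again more aggressively against T2T-CHM13. I'll hold the profiler and database fixed and compare each swab's two species counts. Matching abundance plots won't reassure me, since composition can stay put while richness collapses.

If species disappear, I'll first try aligning the rejected reads to T2T-CHM13 and to several of those species' genomes. Only better matches to the bacteria, distributed along their genomes, would make me favour the routine version for diversity.

All 80 swabs will then get the same filter, and I'll record its reference and parameters with the counts.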